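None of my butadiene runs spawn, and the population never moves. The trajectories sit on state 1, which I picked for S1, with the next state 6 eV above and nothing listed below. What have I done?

You have almost certainly started on the ground state. FMS90 numbers states from 1, so state 1 is S0 and S1 is state 2. Your listing fits this, since there is nothing below and butadiene's first singlet excitations lie around 6 eV up. With that gap the coupling is too weak to trigger spawning, so the population stays put.

For the next attempt:

1. Set InitState=2 in Control.dat for S1. Use NumStates=3 to include S0 and both low excited states, and make sure the electronic structure input averages over at least three singlets.

2. Check which root you actually want. Butadiene has a bright 1Bu state and a dark 2Ag state close together, and their order depends on method and geometry. To model photoexcitation, choose the root with the large oscillator strength, which may be state 3. CASSCF often puts the bright state much too high, sometimes outside the lowest three roots, so multistate CASPT2 is preferable if the competition between them matters.

3. Reuse your starting geometries and momenta if they came from a ground-state Wigner distribution. Check the oscillator strengths for each sample, because distortions can swap the roots. Start in fresh directories with restart turned off, so the old state isn't read back in.

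4. Run one or two tests for about 200 fs, with a time step of 10 to 20 atomic units, before submitting the batch. At the first step, the occupied state should lie roughly 6 eV or more above the lowest. You should then see the bond lengths change quickly, followed by twisting and usually spawning within that window.

If the corrected runs still don't spawn, plot the gap and coupling against time. Coupling peaks that stay just below CSThresh call for a lower threshold, while a gap that never closes points to the active space or starting root.

The old runs contain only ground-state dynamics, so leave them out of any lifetime analysis.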